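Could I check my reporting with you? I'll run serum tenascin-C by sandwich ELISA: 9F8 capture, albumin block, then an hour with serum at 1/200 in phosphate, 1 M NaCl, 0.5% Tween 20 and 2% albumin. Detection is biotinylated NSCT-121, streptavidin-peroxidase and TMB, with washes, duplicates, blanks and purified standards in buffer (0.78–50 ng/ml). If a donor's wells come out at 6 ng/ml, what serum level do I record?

Your standards are in buffer while your unknowns are in serum, so the calculation assumes that the antibodies see tenascin-C equally well in both. Tenascin-C does bind other proteins, including fibronectin, and I'd wonder whether something in serum could cover an epitope and make the samples read low.

For that to matter, though, the interference would have to survive your dilution. At 1/200, each well contains only 0.5% serum. Taking serum protein as roughly 70 mg/ml, that contributes about 0.35 mg/ml, against the 20 mg/ml of albumin already in your diluent. A specific binding partner could still outnumber tenascin-C, but dilution favours dissociation, 1 M NaCl weakens electrostatic associations, and the Tween suppresses nonspecific sticking. High-affinity antibody binding generally tolerates those conditions much better than loose protein associations do. You also wash the serum away before adding NSCT-121, so little is left to compete at the detection step. With the standards made up in that same diluent, samples and standards are in very similar surroundings, and I'd be comfortable reading one against the other.

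The reading itself is well placed. At 6 ng/ml, you are nearly eight times above the lowest standard and about eight times below the highest, so you are interpolating near the middle of the curve on a log scale.

That leaves the dilution factor. The 6 ng/ml from your blank-corrected, averaged duplicates is the concentration in the diluted sample, and multiplying by 200 gives 1,200 ng/ml. Record that donor's serum tenascin-C as 1.2 µg/ml.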